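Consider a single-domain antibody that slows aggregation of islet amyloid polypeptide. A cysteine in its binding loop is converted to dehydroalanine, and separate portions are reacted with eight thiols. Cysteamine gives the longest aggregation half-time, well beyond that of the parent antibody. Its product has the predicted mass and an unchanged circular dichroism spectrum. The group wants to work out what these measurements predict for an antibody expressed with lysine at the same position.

Assigning the adduct's potency to lysine would credit the entire gain to charge and size, and could badly overestimate the mutant. The reason follows from how the sample was made.

Elimination flattens the alpha carbon, and thiol addition restores it in either configuration. Let f be the D fraction. At doses low enough for effects to add, the measured activity is

A = f × A(D) + (1 − f) × A(L).

One measurement cannot determine these three unknowns. Mass is independent of f, and circular dichroism can miss a local change. Translated lysine approximates only A(L), and even that assumes the reactions did not rearrange the loop. A large A is thus compatible with a mutant weaker than the parent. Neither an active D form nor a rearranged loop is established, and the frequency of failed transfer is unknown, so the mutant must be measured.

1. Titrate parent, adduct, lysine mutant and chemically treated lysine mutant together. This is the deciding experiment. If both mutant samples fall short, neither lysine nor treatment supplies the gain.
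2. Move the adduct to neighboring sites to test general charge effects, and verify that treated parent keeps its mass to exclude disulfide reactions.
3. Extract k₊kₙ and k₊k₂ from unseeded curves. Because elongation (k₊) multiplies both primary (kₙ) and secondary (k₂) nucleation, determine it separately with about 30% seeds. Adopt lysine only if dose response and affected steps agree.
4. Until then, produce the adduct. React reduced, desalted precursor (75–100 μM) with 500 equivalents of 2,5-dibromohexanediamide at pH 8 and 37°C for five hours, then with 500–1,000 equivalents of thiol for about an hour. Confirm completion by LC-MS, and reassay batches because f could vary.
5. Seek further gains among closely related thiols.

Alkylating the precursor with 2-bromoethylamine should give the same side chain purely as L, offering an untested way to estimate A(L).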